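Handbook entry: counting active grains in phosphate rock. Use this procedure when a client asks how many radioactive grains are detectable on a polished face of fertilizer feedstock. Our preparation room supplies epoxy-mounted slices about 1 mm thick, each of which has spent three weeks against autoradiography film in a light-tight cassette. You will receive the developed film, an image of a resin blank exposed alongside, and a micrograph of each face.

Dark spots form where radiation from a grain exposes the emulsion, which development turns to silver. In high-voltage gas detectors, spots can also come from dust or from air pockets in slices over roughly 100 µm, and each must be checked for a steady count rate. Film involves no applied field to drive those discharges, so count these slices in the normal way.

1. Scan sample and blank films with identical settings, so that their densities are comparable.
2. Set a threshold above the blank's fog and the rock's diffuse background, because both darken film without marking a distinct grain.
3. Exclude scratches and processing marks, which come from handling.
4. Align the film with the micrograph and count each separate spot above threshold within the rock, so that marks outside the specimen are omitted.
5. Divide by the exposed area, which lets clients compare slices of different sizes.
6. Report the threshold, thickness and exposure time with the result, because weak or buried grains may go undetected.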